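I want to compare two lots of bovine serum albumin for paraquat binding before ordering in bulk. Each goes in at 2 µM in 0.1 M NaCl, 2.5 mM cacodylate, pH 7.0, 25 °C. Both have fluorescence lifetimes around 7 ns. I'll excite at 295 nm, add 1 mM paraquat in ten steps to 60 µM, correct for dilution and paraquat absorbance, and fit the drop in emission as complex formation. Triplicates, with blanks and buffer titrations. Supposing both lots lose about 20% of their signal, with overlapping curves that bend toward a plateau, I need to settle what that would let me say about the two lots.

Overlapping curves could mislead if both were dominated by something that paraquat does regardless of binding, since a shared artefact would make different lots look alike.

Collisional quenching is one candidate, and your lifetimes let us size it. A generous diffusion-limited rate of about 10¹⁰ per molar per second, multiplied by 7 ns and 60 µM, gives roughly 0.4% quenching. Losing 20% would need a rate about sixty times higher. Collisions also wouldn't produce an early plateau, so they can't explain your result.

Absorption of the excitation light matters more. Paraquat's absorbance tail at 295 nm could cause a raw loss comparable to your signal, and any error in correcting it would appear in both lots. But you are correcting for it, and I take the 20% to be what remains. Nearly the whole drop would have to be residual error to remove the evidence for binding, and such a residual should grow almost linearly with paraquat instead of levelling off. It could shift the fitted constants somewhat, but is unlikely to create these curves. Your buffer titrations cover the roughly 6% dilution and any bleaching.

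The lots might also differ in true protein content or bound fatty acid. A modest concentration difference largely cancels when you normalise to starting fluorescence, because paraquat is in large excess over most of the titration. If fatty acid altered the binding you are observing, that would be a real lot difference, which should show in the curvature or amplitude.

You could therefore say that both lots show saturable quenching consistent with complex formation, with indistinguishable apparent paraquat affinity under these conditions. Fit the plateau as a free parameter, and don't read 20% as the fraction bound or derive a site count from it. For binding as reported by tryptophan fluorescence, the lots are equivalent, and you can order either.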